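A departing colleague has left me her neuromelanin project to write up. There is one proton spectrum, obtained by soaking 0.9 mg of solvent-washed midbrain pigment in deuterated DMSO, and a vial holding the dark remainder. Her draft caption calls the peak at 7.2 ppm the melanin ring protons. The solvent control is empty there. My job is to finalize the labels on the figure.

That caption has to wait. With only around 5% of the pigment dissolving, loosely bound compounds can look important, and a solvent control misses them. I will extract her leftover solid three more times, each in 0.7 mL of fresh DMSO-d6 with very slow stirring for 48 hours and no sonication. Each supernatant gets the same long, water-suppressed acquisition. I expect 7.2 ppm to vanish while dolichol at 5.1 ppm stays. I will also measure diffusion, labeling as pigment only those peaks that persist and move no faster than that dolichol signal.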